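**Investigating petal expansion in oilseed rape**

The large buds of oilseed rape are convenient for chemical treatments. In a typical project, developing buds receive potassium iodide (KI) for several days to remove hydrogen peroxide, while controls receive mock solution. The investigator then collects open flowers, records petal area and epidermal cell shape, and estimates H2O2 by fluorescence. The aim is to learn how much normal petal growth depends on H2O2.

Removing one reactive oxygen species can change the abundance of another. Although H2O2 forms from superoxide, it also appears to limit superoxide accumulation, and mature Arabidopsis petals stain more strongly for superoxide after repeated KI doses. That observation rests on images, and reports from other laboratories are mixed, so determine the direction in rape at your own dose and schedule.

Prepare mock, KI and 5 mM n-propyl gallate groups. Gallate scavenges superoxide and should dim its stain. Split stage-matched petals between these dyes, incubating for 30 minutes in 50 mM phosphate buffer, pH 7.4.

| Target | Dye | Excitation / emission | Set gain on |
|---|---|---|---|
| Superoxide | 40 µM dihydroethidium | 514 / 520–600 nm | KI |
| H2O2 | 10 µM CM-H2DCFDA, then three washes | 488 / 500–570 nm | Mock |

Check every group for saturation, fix the settings and image matching regions. Subtract background and express each signal relative to mock, remembering that both dyes are imperfectly specific. If dihydroethidium brightens as CM-H2DCFDA dims, KI has shifted the balance, and altered growth cannot be assigned solely to H2O2 depletion.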